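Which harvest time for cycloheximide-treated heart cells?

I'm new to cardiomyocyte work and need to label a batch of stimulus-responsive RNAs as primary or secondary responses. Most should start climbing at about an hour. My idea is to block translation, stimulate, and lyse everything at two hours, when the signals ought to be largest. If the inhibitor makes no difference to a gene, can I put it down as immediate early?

Lyse at one hour as well as two, with untreated, stimulus-only, cycloheximide-only and combined wells at each time, in three independent replicates. In neonatal rat ventricular myocytes responding to endothelin-1, the drug removes 20–80% of some transcripts' induction at 1 h, yet no clear difference remains at 2 h. Treat late resistance alone as inconclusive in your cultures too. Put a gene down as immediate early when inhibition stays under 20% from its first rise, and mark one that is partly inhibited early as probable second phase, even if it later catches up.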